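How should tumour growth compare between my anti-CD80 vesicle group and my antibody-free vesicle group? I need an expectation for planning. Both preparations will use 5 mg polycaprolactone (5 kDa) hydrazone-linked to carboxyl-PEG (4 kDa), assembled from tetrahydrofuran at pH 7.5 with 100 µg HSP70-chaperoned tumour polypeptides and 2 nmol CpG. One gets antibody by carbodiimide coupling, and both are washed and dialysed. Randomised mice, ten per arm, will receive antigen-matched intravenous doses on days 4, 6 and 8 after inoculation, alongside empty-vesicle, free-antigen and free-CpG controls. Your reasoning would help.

If I imagine this comparison failing despite well-behaved controls, I first wonder whether the vesicles aggregated or fell apart in blood. Most would have to fail before uptake to erase a targeting benefit. A 5 kDa polycaprolactone block is very insoluble, 4 kDa PEG protects well against salt-driven aggregation, and the hydrazone should largely survive the hours needed to reach splenic phagocytes at blood pH. I expect some protein adsorption and leakage in both arms, but wholesale failure is unlikely.

Working further back, I reach the coupling step, which only one preparation undergoes. Prolonged acidic carbodiimide activation could cleave hydrazones, shedding PEG and releasing cargo without affecting the control groups. However, coupling can be done near neutrality, and nothing here specifies a long acid exposure. Matching antigen after washing also compensates for antigen loss. I would keep coupling near pH 7.2 and confirm size, bound antibody and CpG content in the finished material.

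Could the antibody itself obstruct priming? CD80 supplies costimulation through CD28, so a blocking clone could offset better delivery. To reverse the result, though, a small particle-bound dose would need to sustain blockade while being internalised, as CpG induces fresh CD80 and CD86. Since CD86 remains available, I think reversal is unlikely. Meanwhile, antibody binding should increase delivery of antigen and CpG into the same antigen-presenting cells, where endosomal acidity promotes release.

I would plan for slower tumour growth with anti-CD80 vesicles than with antibody-free vesicles, with both probably outperforming the controls. Expect a moderate additional delay, since untargeted vesicles already reach phagocytes and should vaccinate too. As a rough estimate, the curves should begin separating around days 11 to 18, after T cells expand. Attributing that advantage specifically to CD80 binding, as opposed to Fc-mediated uptake, would take an isotype-coupled vesicle arm.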